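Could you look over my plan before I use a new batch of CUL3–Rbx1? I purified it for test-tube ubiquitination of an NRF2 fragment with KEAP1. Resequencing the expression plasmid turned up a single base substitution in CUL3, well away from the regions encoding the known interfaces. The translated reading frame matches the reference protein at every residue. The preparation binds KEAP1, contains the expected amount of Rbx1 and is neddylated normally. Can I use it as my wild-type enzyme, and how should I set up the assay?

Yes, use it as wild type. Normal assembly can be misleading when a cullin carries an amino acid substitution, since even a mild one may weaken the adaptor's hold on its substrate. That would call for substrate binding measurements and a depletion test in cells carrying the variant. Your plasmid, however, encodes the reference protein. A silent change might affect expression yield, but you will set the enzyme concentration yourself, so your routine quality checks are enough to proceed.

1. Record the base change in the plasmid map as synonymous, so that the next user does not mistake it for a protein variant.

2. Measure the protein concentration and check purity on a stained gel. Freeze single-use aliquots to avoid repeated thawing.

3. Neddylate the amount you need with your usual procedure, and confirm the mobility shift of CUL3.

4. Combine the neddylated complex with KEAP1 and the NRF2 fragment, and allow them to associate. Add E1, your usual E2 and ubiquitin in buffer containing magnesium.

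5. Prepare parallel reactions lacking ATP, KEAP1 or CUL3–Rbx1. These show whether the products depend on the complete ligase reaction.

6. Remove a starting sample, add ATP to all but the ATP-free control, and take several samples over about an hour. Stop each one in reducing SDS sample buffer.

7. Blot for the NRF2 fragment. Look for loss of the unmodified band and growth of a ladder above it. A ubiquitin blot alone would also detect chains on other components.

8. If the substrate is used up by the first time point, reduce the enzyme or sample earlier. Repeat under the chosen conditions to check reproducibility.

You do not need to repair the plasmid or characterize this batch as a mutant.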